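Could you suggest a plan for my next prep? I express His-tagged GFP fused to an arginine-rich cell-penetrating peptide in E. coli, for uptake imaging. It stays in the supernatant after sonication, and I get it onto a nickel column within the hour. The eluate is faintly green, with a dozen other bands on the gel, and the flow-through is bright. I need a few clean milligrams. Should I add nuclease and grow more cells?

That bright flow-through from a cationic fusion suggests soluble protein is escaping capture, possibly through a masked tag. More cells will not fix that, and nuclease may not. Before centrifuging, add N-lauroylsarcosine (sarkosyl) to 0.2% and mix gently for 15–18 hours at room temperature with EDTA-free protease inhibitors. Clarify, filter, load and wash. Elute with a gradient to 500 mM imidazole containing 0.2% sarkosyl, then dialyze. Evidence covers few proteins, so compare flow-through and wash losses against an untreated portion by Western blot, and check for clipping and reduced brightness.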